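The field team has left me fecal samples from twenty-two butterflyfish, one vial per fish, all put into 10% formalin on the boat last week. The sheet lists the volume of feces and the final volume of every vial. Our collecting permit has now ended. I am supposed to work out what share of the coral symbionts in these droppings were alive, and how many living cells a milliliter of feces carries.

What I need is a record of each cell's condition at the moment it met the fixative. Shape is a weak record, since dead cells can look whole. Everything in the vials is dead now, which seems to rule out viability stains, but trypan blue is reported to preserve the distinction in Symbiodiniaceae after 10% formalin. Cells fixed alive remain golden-brown, and cells that died earlier turn blue. I can stain what we already have.

1. I will begin with controls, because this behavior has had little validation. Healthy culture, heat-killed culture and known blends get the same fixation, a week of storage and the same processing. They should read brown, blue and in proportion. If adjusting the stain and homogenization cannot separate them, I can report only intactness.
2. I will homogenize each sample for roughly five seconds under fume extraction, then collect the filtrate from 120 µm and 20 µm nylon meshes, in that order.
3. I will mix three parts filtrate with two parts 0.4% trypan blue, making 0.16%, and always wait five minutes.
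4. I will do eight brightfield hemocytometer counts using the 20× objective. Symbionts are round, about 6–12 µm across, and show organelles and a prominent pyrenoid or accumulation body. Higher magnification will confirm identity, and color will decide status.
5. I will calculate brown/(brown + blue) for each fish. Live cells per milliliter of feces equal the brown concentration in the chamber times the total dilution. If 0.2 mL of feces was brought to 1.2 mL, that factor is 6 × 5/3, or 10.
6. I will average across fish, keeping those without symbionts as density zeros with undefined fractions.

I must not call this gut survival, since fully digested cells never reach the slide. Nor can fixed samples show that the cells would have grown.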